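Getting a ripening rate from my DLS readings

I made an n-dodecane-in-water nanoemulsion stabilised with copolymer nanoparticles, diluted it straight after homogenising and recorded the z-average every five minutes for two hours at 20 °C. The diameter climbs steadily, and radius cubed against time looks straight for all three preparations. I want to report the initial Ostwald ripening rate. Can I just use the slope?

Yes. Z-averages become a poor guide when these emulsions are stored for weeks, because the average can stay nearly constant while the distribution broadens or gains a second population. That sort of question calls for a technique that separates droplets by size. Your readings cover the first two hours of a fresh, diluted sample, and DLS is suitable for following ripening over that period.

Halve each z-average to get the radius r, cube it and fit r³ = r₀³ + ωt, where t is elapsed time and r₀ is the starting radius. The slope ω is your initial rate. With radii in nanometres and time in seconds, it comes out in nm³/s, which you can multiply by 10⁻²⁷ to obtain m³/s.

Fit the three preparations separately, glance at the residuals as you would for any regression, and give the mean slope with its standard deviation. State the temperature, dilution and fitting interval. Label the result as an initial rate, since it should not be projected over weeks of storage.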